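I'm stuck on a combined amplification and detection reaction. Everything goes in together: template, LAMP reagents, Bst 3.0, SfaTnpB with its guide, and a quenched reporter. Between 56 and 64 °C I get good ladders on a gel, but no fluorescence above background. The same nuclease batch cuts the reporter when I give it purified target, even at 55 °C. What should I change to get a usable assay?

Ladders without fluorescence arise when conditions suit the polymerase but stop the nuclease from reporting. Heat inactivation and inhibition by excess amplicon are both plausible, and the cause is unsettled. Either way, activity on purified target only gives you an upper temperature boundary. You can afford to go well under it, since each triggered enzyme cleaves many reporters and needs no visible ladder.

Most importantly, rerun the whole mixture at 42, 44, 46, 48, 50, 52 and 54 °C. Pair about 1,000 target copies with a template-free tube each time, and trust the fluorescence difference.

Afterwards, test whether primers, polymerase or both weaken cleavage on a set quantity of heat-inactivated product. If so, use about a third as much primer and 70% of the other LAMP components, leaving nuclease, guide and reporter unchanged.

Finally, revisit the cooler temperatures with serially diluted template, and take the most sensitive one whose controls stay negative. Plan on roughly 48 °C for 40 minutes. That figure has a slim basis, so validate real samples and near relatives by qPCR.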